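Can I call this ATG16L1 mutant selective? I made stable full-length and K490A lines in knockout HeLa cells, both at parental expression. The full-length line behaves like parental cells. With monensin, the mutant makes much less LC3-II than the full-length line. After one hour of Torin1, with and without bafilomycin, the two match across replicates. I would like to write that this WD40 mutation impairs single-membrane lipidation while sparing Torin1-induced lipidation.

Yes, that reading is sound. I would hesitate if you had deleted something. Taking out one repeat wrecks the propeller, leaves almost no lipidation in either pathway, and can stop FIP200 binding even with its site present. Taking off the whole domain does less damage, yet can slow induction by hours and depress basal degradation, so a late endpoint may look falsely normal.

Your construct is K490A, which keeps all seven repeats and is the preferred way to separate these pathways. You have no broken or absent propeller to account for.

Finish the ordinary analysis. Normalize LC3-II to loading, then calculate Torin1 flux by subtracting the value without bafilomycin from the value with it. For monensin, compare the increase over vehicle between lines. Plot the replicates, show the knockout as background, and keep your sentence as written.

Findings on deletions vary between labs and may not transfer to your cells. If you ever add one, test its timing and resting turnover yourself.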